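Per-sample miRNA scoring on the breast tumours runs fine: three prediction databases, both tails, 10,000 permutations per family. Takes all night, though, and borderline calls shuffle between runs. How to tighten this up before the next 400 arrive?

I'd replace the permutations with an analytic test. The shuffling is almost certainly Monte Carlo noise: with 10,000 permutations, a p-value near 0.001 rests on about ten events and varies by roughly 30%. Fixing the seed makes that repeatable, but no more accurate.

If you draw gene sets uniformly and score by mean rank, the Wilcoxon normal approximation tests the same null deterministically. Rank each tumour once, store the targets as a sparse family-by-gene matrix, and get all rank sums from one multiplication, correcting the variance for ties. That should take minutes at most. To control for 3' UTR length and GC content, regress them out before ranking.

If you need a custom statistic or matched sampling, keep permutations but spend them selectively. Run 1,000, stop wherever p exceeds 0.1, and take only those near your cutoff to 100,000 or more. If you need both tails, get them from the same draws. Calculate p as (b + 1)/(n + 1), where b counts results at least as extreme in n draws. For a GSEA-style score, fgseaMultilevel handles small p-values efficiently.

I'd also choose one primary database, such as TargetScan conserved sites, and use the other two as sensitivity checks, since their predictions aren't independent. Test only the lower tail if you want repression within a tumour, since raised targets don't reliably indicate a scarcer miRNA than unshifted ones do. If genes are centred across the cohort, both directions mean something, so use one two-sided test.

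Before the 400 arrive, freeze the gene list, database versions and any centring reference, and apply Benjamini-Hochberg within each tumour so new samples can't change old calls. Run both methods on about 20 existing tumours, expecting disagreements mainly near the threshold. Wider disagreement suggests you have changed the null.

Carry continuous scores into downstream analyses, because borderline calls stay biologically uncertain however precise the p-value. Check those scores against purity, subtype and batch too, as each can pass for miRNA activity in breast tumours.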